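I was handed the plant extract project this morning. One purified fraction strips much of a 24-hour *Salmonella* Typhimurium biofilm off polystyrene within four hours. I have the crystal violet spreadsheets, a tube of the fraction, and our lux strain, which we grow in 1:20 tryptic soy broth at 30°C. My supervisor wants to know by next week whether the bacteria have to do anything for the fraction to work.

I need attached but silent cells, and preservative-strength sodium azide would leave them responsive. I should expect to need about 6% (w/v) for 2 hours. That figure is thinly supported, so I'll try 0.5–10% on established biofilms, reading light every 15 minutes, and take the lowest dose that holds background. After pretreatment, I'll compare fraction with vehicle, with azide either maintained or removed. If azide alone preserves biomass and stripping returns only upon removal, the cells probably participate. These quantities can kill, so I'll use the hood and rinse before adding acid.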